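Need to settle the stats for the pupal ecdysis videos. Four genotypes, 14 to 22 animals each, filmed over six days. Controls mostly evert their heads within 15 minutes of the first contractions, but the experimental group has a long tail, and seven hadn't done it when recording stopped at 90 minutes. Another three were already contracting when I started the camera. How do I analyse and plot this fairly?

Treat this as time-to-event data, measured from first contraction to head eversion. Plot Kaplan-Meier curves as the cumulative fraction everted, one per genotype, with censoring ticks and numbers at risk.

Keep the seven that hadn't everted as right-censored observations. Censor each at the time elapsed since its own first contraction, which will be under 90 minutes if it started after the camera did. Dropping them or scoring them as everting at 90 would understate the delay.

The three already contracting have unknown start times, so exclude them from the main timing analysis and report their genotypes. Their observed durations are minimums, so check that including them as censored at those durations leaves your conclusion unchanged.

Use log-rank tests for planned comparisons of the experimental group against each control, with Holm correction. Stratify by filming day, provided genotypes were filmed alongside one another. The survival package in R handles this. Report medians with 95% confidence intervals, writing "not reached" where necessary. If the curves separate only in the tail, restricted mean time to eversion over a common window is a better effect size than a hazard ratio.

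If you still have the seven pupae, check whether they eventually everted, because delay and outright failure are different phenotypes. Next time, start filming earlier and score every animal again the following morning.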